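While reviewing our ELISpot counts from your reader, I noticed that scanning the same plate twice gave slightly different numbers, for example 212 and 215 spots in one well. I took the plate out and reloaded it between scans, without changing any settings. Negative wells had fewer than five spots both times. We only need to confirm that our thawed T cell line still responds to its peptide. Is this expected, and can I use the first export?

Yes, that's expected, and you can use the first export. The difference between 212 and 215 is about 1.4%, smaller than the usual variation between replicate wells. Reloading slightly changes the plate's position and lighting, so a few faint or touching spots get counted differently.

With around 200 spots in a peptide-stimulated well and fewer than five in the negatives, your thawed line clearly still responds. Use the first scan for the whole plate and save the images and settings with it. There's no need to rescan or repeat the assay.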